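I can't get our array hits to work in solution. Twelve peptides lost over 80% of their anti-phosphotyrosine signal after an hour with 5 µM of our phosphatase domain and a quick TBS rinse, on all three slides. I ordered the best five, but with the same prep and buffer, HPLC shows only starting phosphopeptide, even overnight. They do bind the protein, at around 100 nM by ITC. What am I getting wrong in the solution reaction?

Probably nothing. I suspect the HPLC is right, and your domain is sitting on the array's phosphotyrosines and blocking the antibody. At 5 µM you're about 50-fold above the Kd, and a quick TBS rinse can leave plenty bound because protein readily rebinds within a dense spot. Masking would reproduce across slides just as well as catalysis.

The quickest test is to repeat the treatment, then strip before adding antibody. Try 6 M and then 3 M urea for 20 minutes each, or 1% SDS with reducing agent for 30 minutes at about 50 °C if the slide chemistry allows, then wash thoroughly with water and reblock. Strip a buffer-only array and one treated with an active phosphatase, such as PTP1B, alongside. If your spots regain their signal, the phosphate never left. On an unstripped array, an antibody against your protein's tag should also light up the same twelve spots. Vanadate or competing phosphopeptide alone won't settle it, since both can block binding as well as catalysis.

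Next, find out whether the prep is active at all, using pNPP or DiFMUP at pH 6 to 7. If it's a cysteine-based phosphatase, oxidation can stop catalysis, so pretreat with 5 to 10 mM fresh DTT for 30 minutes and avoid phosphate and vanadate. Check the sequence and construct boundaries too. A trapping mutation, missing catalytic loop or natural pseudophosphatase could give tight binding without turnover. Many receptor phosphatase D2 domains, for example, have little or no activity.

If the signal stays absent after you've confirmed the protein is gone, and the buffer control survives stripping, revisit the solution reaction. Use 5 µM freshly reduced enzyme with 50 µM peptide, matching the array's linker and termini, and include a PTP1B digest to prove that HPLC resolves the product. An array holds so little peptide that trace activity, even from a contaminant, could clear a spot without registering in solution. Suspect a contaminant if an equal concentration of catalytically dead mutant also causes loss that survives stripping. Until you see product, treat all twelve as candidate substrates only.

If it is masking, you still have five confirmed ligands. Run ITC on their unphosphorylated versions, because you may have a phosphotyrosine recognition domain.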